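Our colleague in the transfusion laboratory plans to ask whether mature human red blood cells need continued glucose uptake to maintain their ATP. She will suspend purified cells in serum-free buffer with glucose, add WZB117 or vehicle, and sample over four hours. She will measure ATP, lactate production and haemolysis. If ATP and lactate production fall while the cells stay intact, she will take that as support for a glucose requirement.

Most people would begin by comparing drug with vehicle, just as she proposes, and here that is the right choice.

The design can mislead when the cells also respire. In activated human CD4+ T cells tested for short periods without serum, WZB117 lowers oxygen consumption at concentrations much too small to stop glycolysis completely, so a lost function has two possible sources. That finding varies from lab to lab, and people working with respiring cells should check it by measuring both pathways across doses.

Mature red cells, however, have no mitochondria. They make their ATP by glycolysis, so there is no respiratory supply for the drug to remove, however it acts on respiration elsewhere. An oxygen consumption titration would not change her interpretation.

Her lactate readings will show whether the dose actually restricts glycolysis, and haemolysis will show whether cells are simply breaking open. Her wording, that the result supports a glucose requirement, suits evidence from one inhibitor. She should run the plan as written.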